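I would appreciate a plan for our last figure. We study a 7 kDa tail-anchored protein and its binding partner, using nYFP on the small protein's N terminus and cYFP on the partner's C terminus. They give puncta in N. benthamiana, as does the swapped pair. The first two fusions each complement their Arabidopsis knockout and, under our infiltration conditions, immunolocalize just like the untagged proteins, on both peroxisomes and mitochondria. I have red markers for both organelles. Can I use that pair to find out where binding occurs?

Yes, go ahead with that pair. With a protein this small, a YFP fragment can cover a targeting signal and remove a compartment from the picture. Untested fusions would therefore call for both pairings against every marker, along with changes of terminus and dose. Your exact fusions, however, work in the knockouts and reach the same organelles as the untagged proteins under your conditions. That answers the targeting question, and ordinary colocalization will do.

1. Prepare two mixes, one with the pair and the peroxisomal marker and one with the pair and the mitochondrial marker. Keep the bacterial densities used for immunolocalization, because your validation applies to those conditions.

2. Include a negative control, ideally a nonbinding variant that accumulates on the same membranes. Add samples with each fluorophore alone to check bleed-through.

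3. Image live epidermal cells at your validated time point, usually about three days. Scan the channels sequentially, avoid saturation, and hold settings constant between samples and controls.

4. Measure Pearson and thresholded Manders coefficients in about ten regions per mix, and test significance by Costes randomization. Do this in three independent experiments.

5. Record short movies. Peroxisomes and mitochondria often lie close together, so a punctum should travel with a marker before you assign it to that organelle.

6. Draw line profiles across well-resolved organelles. Yellow signal extending beyond a matrix marker suggests that the complex sits at the surface.

7. Report whether the complex appears on one organelle or both, and present the complementation and immunolocalization alongside it as the basis for your construct choice. Reassembled YFP is effectively irreversible, so avoid drawing conclusions about how long the native proteins remain bound.

The swapped pair can stay in the paper as supporting evidence of interaction without its own marker series.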